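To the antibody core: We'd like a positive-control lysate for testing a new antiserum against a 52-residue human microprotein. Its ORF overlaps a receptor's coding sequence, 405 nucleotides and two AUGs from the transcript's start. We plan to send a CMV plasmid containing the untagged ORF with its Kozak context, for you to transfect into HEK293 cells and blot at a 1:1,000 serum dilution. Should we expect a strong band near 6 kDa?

Thanks for the details. A positive control has to contain the target, and yours depends on an internal reading frame being translated without its usual upstream sequence. Many are, but a start codon isolated like this can be passed over by ribosomes, however much message the cells make. The cause is unknown, and the evidence so far extends to one gene.

With about 400 native bases gone and no tag, your lysate could contain almost no antigen without our knowing. We might then reject a perfectly good antiserum, so we can't promise that band.

Including the native leader can turn an undetectable product into a clear one, even though it puts other AUGs in the way. Please send three C-terminally tagged constructs: your current design, one with all 405 upstream nucleotides, and one with that leader's two AUGs mutated. We'll compare them by anti-tag blot and RT-PCR after DNA transfection, where a leader's benefit is likely to show best. It can fade with mRNA transfection and run the other way in extracts, so we'll use cell-free product only to mark the size. Once we have a clear producer, send its start-codon mutant too, and we'll test your antiserum on that pair of lysates.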